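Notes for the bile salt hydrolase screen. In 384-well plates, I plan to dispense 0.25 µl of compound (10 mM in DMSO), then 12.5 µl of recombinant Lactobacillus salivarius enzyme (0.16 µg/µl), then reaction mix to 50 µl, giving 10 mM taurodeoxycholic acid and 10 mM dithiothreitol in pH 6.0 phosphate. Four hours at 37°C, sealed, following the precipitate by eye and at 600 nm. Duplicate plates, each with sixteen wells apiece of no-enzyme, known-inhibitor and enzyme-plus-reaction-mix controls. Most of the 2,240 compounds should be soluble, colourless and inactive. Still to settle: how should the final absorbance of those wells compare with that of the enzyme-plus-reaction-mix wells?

Your 600 nm signal is light scattered by deoxycholic acid, which is released from its soluble taurine conjugate and precipitates at pH 6.0. It therefore depends on both the extent of hydrolysis and how the particles form. Without hydrolysis, the wells should stay essentially clear, since taurodeoxycholate remains soluble at this pH and 2 µg of enzyme per well contributes negligible turbidity.

The one systematic difference is that compound wells receive DMSO, while the enzyme-plus-reaction-mix controls, as written, do not. DMSO could inhibit the enzyme or keep more product dissolved. However, 0.25 µl in 50 µl is only 0.5%, which enzymes generally tolerate and which should barely alter precipitation of millimolar product. The 10 mM dithiothreitol also protects the catalytic cysteine against modest oxidation. A visible offset would probably require several per cent solvent. Adding 0.25 µl of DMSO to the controls is tidy, but I would not expect it to change the answer.

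The compounds could also add or hide signal, but each ends up at 50 µM, against 10 mM substrate. A soluble, colourless compound will neither absorb at 600 nm nor have much capacity to dissolve the product or shift the buffered pH. Occasional coloured or insoluble compounds could mask inhibition, which an immediate reading would help flag, but they will not move the bulk of the library.

I expect the inactive wells to turn cloudy and finish at about the same absorbance as the enzyme-plus-reaction-mix wells, well above the no-enzyme and effectively inhibited controls. Uneven settling will add some scatter around that level. Their median should sit near 100% of the control signal after subtracting the no-enzyme blank, and wells that stay clear or markedly less turbid on both plates are your candidate inhibitors.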